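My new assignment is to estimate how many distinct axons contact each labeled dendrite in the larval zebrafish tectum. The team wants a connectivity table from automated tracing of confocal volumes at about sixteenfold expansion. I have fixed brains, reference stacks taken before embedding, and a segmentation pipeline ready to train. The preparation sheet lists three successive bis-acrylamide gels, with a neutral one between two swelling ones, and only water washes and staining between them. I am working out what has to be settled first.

My counts will depend on thin axons staying traceable, so I need to settle the gel preparation before training anything. Nothing on this sheet is cleaved, and each gel will retain vinyl groups from partly reacted bis. Water cannot extract them. The following gel can therefore graft onto its predecessor, and uneven swelling could make one axon look like two or obscure a contact. Rescaling the images would not repair that.

I will exhaust those groups after both the first and neutral castings. Each time, the sample gets 0.2% ammonium persulfate with 0.2% TEMED in pure water, free of monomer, for 2.5 hours at 37 °C under gentle agitation. Two half-hour water washes, at 37 °C and then ambient temperature, will keep the next mixture from setting early. I also need to verify that the dendrite label survives.

I do not know how much tracing will improve. I will prepare treated and untreated brains, register them to their reference stacks, and inspect scale, residual distortion and axon breaks before committing the remaining specimens.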